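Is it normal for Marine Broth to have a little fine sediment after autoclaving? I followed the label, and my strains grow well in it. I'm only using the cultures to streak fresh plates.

Yes, that's normal. Marine Broth is rich in calcium and magnesium and also contains iron and phosphate, so a little mineral precipitate forms even when you prepare it correctly.

Since your strains grow well and you're only streaking plates, carry on using it as it is. You can swirl it or let it settle, as a few particles on the loop do no harm. If you ever need optical density readings, use the clear broth above the sediment for both the cultures and the blank.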